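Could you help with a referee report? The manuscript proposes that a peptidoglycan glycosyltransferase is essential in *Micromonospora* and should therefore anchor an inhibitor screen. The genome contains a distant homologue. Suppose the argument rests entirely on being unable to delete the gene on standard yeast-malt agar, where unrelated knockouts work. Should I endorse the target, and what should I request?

Ask for a second selection medium. In walled *Kitasatospora viridifaciens*, routine agar yields no *murG* deletions, yet mutants selected on high-sucrose L-phase medium (LPMA) later sporulate normally on routine agar. This *Micromonospora* gene could be similarly dispensable, although LPMA won't necessarily reveal it.

The authors should split one knockout transformation between their agar and complete, serum-containing LPMA, alongside a dispensable-gene control. They should report PCR-confirmed deletions per colony screened on each, moving LPMA isolates to routine agar only once no intact copy is detectable. Recommend major revision, and withhold endorsement pending that comparison.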